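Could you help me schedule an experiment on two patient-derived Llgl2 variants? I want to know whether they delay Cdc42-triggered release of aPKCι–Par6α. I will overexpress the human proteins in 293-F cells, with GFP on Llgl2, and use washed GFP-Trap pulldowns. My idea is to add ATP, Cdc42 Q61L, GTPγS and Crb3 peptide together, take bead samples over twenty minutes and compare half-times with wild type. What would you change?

I would load the beads with Mg-ADP first. Otherwise ATP by itself drives off around 80% of the kinase module from wild-type Llgl2 in a few minutes, and your half-times will say little about Cdc42. After loading, ATP releases only a small fraction unless the regulators are present too.

Work at 16 °C in 10 mM MgCl2. Incubate with 10 µM ADP, then add 100 µM ATP, with or without 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide. Expect complete regulated release from wild type in about a quarter of an hour, and describe your half-times as dissociation times.

Is this sure to work? No. It works for the wild-type human complex prepared your way, but a variant could respond differently. Compare mock and ADP preincubation for each construct, blotting at 2.5 and 15 minutes. If release remains rapid after ADP, adjust its concentration or the loading time. Once ATP alone leaves most of the complex bound and regulators release the wild type, preload all three constructs identically and compare their timing.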